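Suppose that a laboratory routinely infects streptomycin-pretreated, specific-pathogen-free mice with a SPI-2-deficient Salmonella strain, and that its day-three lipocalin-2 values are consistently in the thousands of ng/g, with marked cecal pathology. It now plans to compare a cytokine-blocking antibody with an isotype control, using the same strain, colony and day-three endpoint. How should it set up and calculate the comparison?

Begin with what the estimate requires. Each lipocalin-2 reading combines a low background with the increase caused by inflammation. An antibody can show a benefit only when that increase is substantial in control animals, so the pretreatment must put controls well above the working threshold of 200 ng/g at the endpoint.

Streptomycin can fail this requirement with SPI-2 mutants in mice that have a microbiota, especially on day one, when dense colonization can come with very little colitis. Ampicillin is the remedy in that case, provided that the strain resists it. Here, however, the same bacteria in the same colony reliably give values in the thousands on the relevant day, and the pathology agrees. The requirement is already satisfied.

The usual comparison follows. Randomize mice to antibody or isotype, pretreat them identically, and measure lipocalin-2 and CFU on day three. Calculate d as the mean log10 lipocalin-2 of controls minus that of treated mice, so that 10^d is the fold reduction. The laboratory should proceed with its established streptomycin regimen.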